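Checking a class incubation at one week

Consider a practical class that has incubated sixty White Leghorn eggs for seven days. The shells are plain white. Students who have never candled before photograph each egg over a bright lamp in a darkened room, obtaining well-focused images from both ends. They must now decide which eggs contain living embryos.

Shell pigment and spots can hide fine vessels in candling photographs, making living embryos appear dead. With such eggs, beginners do better to judge the sharpness of the air-cell boundary. These shells, however, are plain white and show vessels well at one week, so the ordinary poultry rule applies. Record a branching red network around a dark embryo as alive. Record a blood ring or collapsed network as dead, and a clear egg as infertile or a very early loss. Return doubtful eggs to the incubator and candle them again two days later.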